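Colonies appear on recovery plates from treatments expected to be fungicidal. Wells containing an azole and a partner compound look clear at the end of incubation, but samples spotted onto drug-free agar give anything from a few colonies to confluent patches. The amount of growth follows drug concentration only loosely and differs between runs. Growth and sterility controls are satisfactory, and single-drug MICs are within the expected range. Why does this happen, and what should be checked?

Most likely the combination is inhibiting growth without reliably killing. Azoles are generally fungistatic against yeasts, and a clear well can hold around 100,000 cells/mL, enough for a confluent spot. Normal MICs and controls do not validate the recovery step, where much of the variation arises.

Check these in order:

1. Survival or tolerant growth may be hidden. Count the starting inoculum and serial dilutions of the final wells, since a fungicidal result means a 99.9% reduction and allows some colonies. A standard CLSI inoculum puts only 5 to 25 cells in 10 µL, too few to measure this. Start near 100,000 CFU/mL and plate 100 µL, making ten colonies the threshold, and recheck MICs at that density.

2. Sampling may be uneven. Yeasts settle, clump and stick, so a tip can collect or miss most survivors. Inspect wells microscopically, then resuspend thoroughly just before sampling. Avoid splashes, where cells escape exposure.

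3. Drug carryover may suppress some spots, mimicking killing. Suspect this if diluted samples yield more colonies than expected from neat ones. Pellet and wash the cells, then spread them.

4. Exposure may vary. Look for partner precipitation, which flattens the dose response, and edge evaporation. Use fresh dilutions and standardise solvent, culture age and incubation time.

The quickest way to separate these is to take replicate wells at three concentrations and compare your usual spot with mixed, serially diluted samples, both washed and unwashed. Include amphotericin B as a killing control and read at 48 hours. Tighter replicates after mixing implicate sampling, higher counts after washing indicate carryover, and counts near the inoculum show no net killing.

If scatter persists, move to a shaken tube time-kill assay, sampling daily to 72 hours because counts can fall and then rebound with some azole combinations. Retest a few survivors for purity and MIC. Unchanged MICs favour tolerance over resistance, and consistent reductions below three logs should be reported as not fungicidal.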